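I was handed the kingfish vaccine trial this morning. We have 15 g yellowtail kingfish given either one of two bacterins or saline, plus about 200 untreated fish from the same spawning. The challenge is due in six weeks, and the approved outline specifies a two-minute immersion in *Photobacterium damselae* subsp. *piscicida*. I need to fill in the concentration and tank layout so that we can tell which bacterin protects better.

My first instinct is to raise the concentration until enough controls die, but that will probably fail. Intact skin and mucus seem to keep this organism out during a short bath, so I should expect few, scattered deaths even at 10⁷ CFU/mL. What I need most is a uniform entry site, which should make mortality track dose.

1. I will get wounding added to our ethical approval. I will also tag the groups now, since tag wounds need two to three weeks to heal.
2. Three weeks before challenge, I will pilot 10⁴, 10⁵, 10⁶ and 10⁷ CFU/mL in cut, untreated fish, about 20 per dose over two tanks, with intact fish for comparison. The evidence for cutting is slim and does not cover vaccine protection, so I want to see mortality rise with dose in both tanks with our isolate.
3. I will take the concentration giving 60–80% mortality, provisionally 10⁶–10⁷ CFU/mL.
4. On the day, someone blind to treatment will anesthetize each fish and make a single 1–2 mm scalpel cut on its tail.
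5. The fish will go promptly into the aerated seawater bath for two minutes, and I will verify its concentration by plate count.
6. I will put equal numbers from all three groups in every tank at about 22°C, so that a bad tank cannot pass for a bad vaccine. Uninjured tankmates rarely become infected, but fresh cuts could change that. I will therefore keep cut, sterile-bath fish in the shared tanks and on separate water to tell transmission from handling losses, and log accidental injuries.
7. I will euthanize moribund fish and run kidney culture and PCR on them and on survivors.

For each bacterin, I will report relative percent survival as 100 × (1 − vaccinated mortality/control mortality), noting that the cut may bypass protection in the skin. If the committee refuses wounding, I will propose intraperitoneal injection.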